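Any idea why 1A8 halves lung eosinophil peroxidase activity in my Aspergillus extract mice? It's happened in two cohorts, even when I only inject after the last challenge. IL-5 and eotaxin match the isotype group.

My best bet is that 1A8 is depleting eosinophils directly, since many can express low to moderate Ly6G in allergic lungs, though the fraction varies by model. That fits the late dosing and unchanged cytokines. Reduced neutrophil help with eosinophil recruitment is less likely when dosing after the last challenge is enough.

The other serious possibility is that your assay is also reading neutrophil myeloperoxidase (MPO). OPD and especially TMB are oxidised by both enzymes, and Aspergillus extract recruits plenty of neutrophils, so removing them could lower the signal without touching eosinophils.

To separate these, count eosinophils on BAL cytospins or Congo red-stained sections from both groups, comparing absolute numbers because losing neutrophils inflates percentages. Unchanged counts point to the assay, while a fall suggests real loss. If you have frozen homogenate, you can start today by rerunning it with and without resorcinol, which preferentially inhibits eosinophil peroxidase (EPO). Titrate from about 10 to 300 µM against purified MPO and an eosinophil-rich sample. If the group difference lies in the resistant activity, MPO is the likely culprit.

In that case, use OPD in Tris at pH 8 and report only the resorcinol-sensitive activity, or switch to a mouse EPO ELISA. Perfuse the lungs well, because haemoglobin adds background.

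If eosinophils really are down, check Ly6G on Siglec-F-high, CCR3-positive cells from challenged mice that haven't received 1A8, using a fluorescence-minus-one control. Injected antibody masks the epitope, so treated mice can look falsely negative. Before attributing your main findings to neutrophils, add an anti-CCR3 arm with its own isotype control, checking that it spares neutrophils and removes eosinophils at least as well as 1A8. If it leaves your outcome unchanged, a neutrophil role is supported. If both antibodies change it, eosinophil loss could explain both, so try 1A8 in mice already lacking eosinophils, or a CXCR2 antagonist during challenge.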